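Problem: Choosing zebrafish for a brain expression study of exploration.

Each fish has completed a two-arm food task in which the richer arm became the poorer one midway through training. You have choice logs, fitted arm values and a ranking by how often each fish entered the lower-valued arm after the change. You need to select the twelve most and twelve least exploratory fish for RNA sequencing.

Re-rank the fish by lower-value choice rate on the plateau before reversal, when habit and value point the same way. After reversal, the lower-valued arm is usually the one a fish used to prefer, so your top "explorers" may simply be the most habitual, and you could end up sequencing for the wrong trait. Trimming early post-reversal trials will not help, since habit can linger dozens of trials after values adjust.

Before collecting tissue, simulate fish varying only in habit, then only in randomness, and check that your ranking follows randomness.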